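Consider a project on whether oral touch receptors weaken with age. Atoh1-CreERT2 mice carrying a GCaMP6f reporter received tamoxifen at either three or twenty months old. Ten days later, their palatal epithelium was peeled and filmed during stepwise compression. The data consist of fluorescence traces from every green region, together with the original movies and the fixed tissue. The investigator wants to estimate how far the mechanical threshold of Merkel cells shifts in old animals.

The natural first move is to find each green region's threshold and compare the ages. In adult oral epithelium, however, this driver can put most of its label in other cells, probably keratinocytes, which also respond to compression. An apparent age effect could belong entirely to them, and motion correction cannot remove their genuine calcium signals.

Establish identity before estimating thresholds. Stain the fixed sheets for GFP and the Merkel marker keratin 8 (K8). For each age, calculate specificity as double-positive cells divided by GFP-positive cells, using areas where borders are unclear. This check matters because the evidence on the driver is limited and crosses may differ. Next, match the stain to the movies and keep individual K8-positive cell bodies, about 9–12 µm wide. Subtract background, calculate (F − F0)/F0 against the baseline F0, and compare the smallest effective displacements between ages.

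If specificity is poor and matching fails, the comparison describes only labeled epithelial cells. Repeat it with VGLUT3-Cre, which is far more selective in palate, and validate that cross in the same way.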